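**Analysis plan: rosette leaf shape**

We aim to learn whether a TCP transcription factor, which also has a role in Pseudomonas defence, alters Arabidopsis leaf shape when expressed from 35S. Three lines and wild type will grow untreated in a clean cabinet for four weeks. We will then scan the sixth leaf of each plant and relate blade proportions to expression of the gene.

The key step is to confirm overexpression in developing leaves from the same cabinet as those we scan. We will run RT-qPCR on at least three plants per genotype, measuring total transcript against stable reference genes.

Further sampling would be needed if the trait were scored after Pseudomonas infiltration. There, 35S output can move either way or not at all, and because different labs see different things, each line must be checked against infected wild type. Our plants remain untreated throughout, so healthy leaves give exactly the level we need, whatever the gene does in defence.

We will randomise pot positions, flatten and scan leaf six, and measure blade length and width from coded images. Each plant will contribute one ratio of length to width. We will compare each line with wild type by analysis of variance, adjusting for the three comparisons.

If independent lines with confirmed overexpression show the same change in shape, we will attribute it to the transgene and report their uninfected expression levels.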